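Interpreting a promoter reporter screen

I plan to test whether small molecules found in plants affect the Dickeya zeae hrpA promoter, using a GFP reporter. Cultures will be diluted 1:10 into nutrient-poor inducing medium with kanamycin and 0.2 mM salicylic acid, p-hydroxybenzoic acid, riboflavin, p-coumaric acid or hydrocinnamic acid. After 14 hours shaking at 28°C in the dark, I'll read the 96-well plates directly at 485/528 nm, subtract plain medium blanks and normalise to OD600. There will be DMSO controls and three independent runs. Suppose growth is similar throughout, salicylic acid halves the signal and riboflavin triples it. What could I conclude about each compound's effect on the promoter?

Riboflavin absorbs at 485 nm and emits strongly near 528 nm. At 0.2 mM it could easily supply the whole increase, and neither plain medium blanks nor DMSO controls remove that fluorescence. Salicylic acid needs ultraviolet excitation and absorbs negligibly at these wavelengths, while similar growth argues against toxicity.

Salicylic acid therefore appears to reduce hrpA promoter activity, halving reporter output, although a constitutive GFP control is needed to establish specificity. Riboflavin's effect is unknown, since its fluorescence could even conceal repression. Before calling it an inducer, remeasure washed cells alongside an identically treated strain lacking GFP, or measure hrpA mRNA.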